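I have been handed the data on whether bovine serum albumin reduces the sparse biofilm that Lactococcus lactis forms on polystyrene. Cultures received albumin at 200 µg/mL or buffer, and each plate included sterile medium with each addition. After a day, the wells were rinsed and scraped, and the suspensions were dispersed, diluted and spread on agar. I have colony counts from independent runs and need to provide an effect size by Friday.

The natural first move is to compare albumin and buffer cultures directly, using the sterile wells as contamination checks. Is there any reason to do more?

Added protein and a sparse film would make me cautious with crystal violet. Protein can retain that dye, sometimes more in sterile medium than in a culture, so subtracting a protein blank can manufacture inhibition. These measurements are colonies, though. Nothing was stained, and albumin left on the plastic cannot grow on agar. There is no dye background to apportion, so the ordinary analysis stands.

I will confirm that the sterile wells gave no growth. For each culture well, I will multiply the colony count by the dilution factor and by the ratio of recovered volume to plated volume. Then I will take base-ten logarithms, average replicate wells within each run, and calculate albumin minus buffer for that run. Friday's figure will be the mean of those differences with its confidence interval, described as the log change in viable attached cells recovered.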